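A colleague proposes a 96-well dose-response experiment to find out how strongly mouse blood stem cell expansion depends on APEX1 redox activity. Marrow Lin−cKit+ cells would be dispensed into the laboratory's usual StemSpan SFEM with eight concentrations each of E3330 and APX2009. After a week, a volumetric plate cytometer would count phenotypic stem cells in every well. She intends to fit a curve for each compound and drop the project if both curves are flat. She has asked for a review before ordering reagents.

The medium needs to change before anything is ordered. In SFEM, these two inhibitors cause no detectable defect in mouse stem cell expansion, and raising the dose does not uncover one. In polyvinyl alcohol (PVA) medium, 5 µM E3330 or 2 µM APX2009 cuts the seven-day yield by about half. A finer dose series and an automated counter do nothing to remove that difference, so her stopping rule would discard a target with a large drug effect.

Albumin in SFEM may bind the compounds, or inflammatory cytokines in those cultures may replace lost signaling. She does not have to settle that, since PVA helps in either case. I recommend the following procedure.

1. Seed 100,000 Lin−cKit+ cells/ml in PVA stem cell medium on fibronectin-coated wells, and incubate at 5% oxygen.

2. Center the dilution series on 5 µM for E3330 and 2 µM for APX2009. Give every mouse its own full series and vehicle wells, with equal solvent throughout.

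3. Replace about 65% of the medium every two to three days, maintaining each well's drug concentration.

4. Harvest duplicate plates on days 3 and 7. Record viability and the absolute number of Lin−Sca-1+cKit+CD150+CD48− cells. The cytometer's percentage output is unsuitable, because stem cells can become more frequent while becoming fewer.

5. Divide each treated count by the same mouse's vehicle count, and fit these ratios against log concentration. Treat mice, rather than wells, as the independent replicates.

6. Choose an effective dose with minimal toxicity for each compound, and check that the two inhibitors agree in lowering yield.

The compounds, plate format and instrument can all stay. She should order PVA medium and fibronectin, and base the project's future on the curves from those cultures.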